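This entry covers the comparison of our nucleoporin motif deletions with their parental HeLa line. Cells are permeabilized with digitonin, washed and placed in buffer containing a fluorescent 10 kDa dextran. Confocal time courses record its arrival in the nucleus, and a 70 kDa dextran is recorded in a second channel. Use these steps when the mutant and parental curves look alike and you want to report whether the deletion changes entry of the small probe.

Normal-looking transport needs a retest with less carrier when a reusable carrier might be plentiful enough to hide a fault. Dextran crosses nuclear pores by diffusion, so there is no carrier reserve here and the direct comparison is appropriate.

1. Exclude nuclei that admit the 70 kDa dextran, because their envelopes may be torn. Record how many you exclude from each line so that a difference in leakiness is not overlooked.

2. Subtract background and divide nuclear fluorescence by that of the surrounding buffer at each time. This corrects for differences in probe concentration.

3. Fit the ratio to R(t) = A × (1 − exp(−kt)), where A is the plateau and t is the time since probe addition. Compare the rate constant k, because fast and slow nuclei can reach the same plateau.

4. Repeat with independent preparations and calculate a confidence interval, which shows how large a change you could have missed.

5. If the rates agree, report that the deletion has no detectable effect on passive entry of this probe.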